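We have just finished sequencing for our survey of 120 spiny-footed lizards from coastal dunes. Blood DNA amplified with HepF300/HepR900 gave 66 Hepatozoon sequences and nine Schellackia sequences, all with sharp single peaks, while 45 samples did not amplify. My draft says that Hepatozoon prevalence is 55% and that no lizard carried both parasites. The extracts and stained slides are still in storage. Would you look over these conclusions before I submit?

Hold both statements until you have revisited the nine Schellackia lizards. When the two parasites share a host, HepF300/HepR900 tend to amplify Schellackia, leaving sharp peaks and no hint of Hepatozoon. With Hepatozoon so common in your dunes, several of the nine could have it.

Mark them as unresolved, then thaw their extracts for HEMO PCR, which is specific to hemogregarines. Melt-curve qPCR also works, provided you calibrate it and verify second peaks by sequencing. Search their slides as well. Gamonts make an animal hemogregarine positive, but an empty slide leaves it unresolved until the new molecular result arrives.

For now, your detected prevalence lies between 66/120 and 75/120, or 55% to 62.5%. Each positive retest raises the lower figure, and each negative lowers the upper one. If affordable, run qPCR on all 120, because light infections among the 45 blanks could add more cases than the nine do.

Avoid calling the 66 single infections, since Schellackia can also escape detection. The evidence for masking is modest, so include known mixtures if co-infection will be a main claim.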